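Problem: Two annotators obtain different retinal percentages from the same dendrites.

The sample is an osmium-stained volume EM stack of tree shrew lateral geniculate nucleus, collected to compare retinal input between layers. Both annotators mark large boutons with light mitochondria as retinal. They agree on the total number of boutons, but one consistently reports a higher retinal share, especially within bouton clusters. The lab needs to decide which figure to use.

Possible cause: Both figures may include F2 boutons, the dendritic terminals of interneurons. These overlap retinal boutons in volume and can contain intermediate or pale mitochondria. Agreeing on a shade threshold could simply make both annotators wrong together.

Remedy: Pool all boutons with pale or ambiguous mitochondria, including small ones. Go over each one's complete surface, and relabel it F2 if it is postsynaptic as well as presynaptic. Start where two supposedly retinal boutons share a synapse, since the receiving partner is the suspect.

Trace the survivors. Exclude any that stem from a dendrite with presynaptic sites. Count those on axons with uniformly pale mitochondria as R, and undecidable ones as U. Using all N boutons, give each layer's putative retinal share as R/N to (R+U)/N, along with the number of pale F2 boutons. The interval expresses only doubt about classification.

Verification: This explanation draws on scant mouse data, with mixed results elsewhere. Test it in tree shrew by having both annotators grade mitochondria from confirmed interneuron terminals blind.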